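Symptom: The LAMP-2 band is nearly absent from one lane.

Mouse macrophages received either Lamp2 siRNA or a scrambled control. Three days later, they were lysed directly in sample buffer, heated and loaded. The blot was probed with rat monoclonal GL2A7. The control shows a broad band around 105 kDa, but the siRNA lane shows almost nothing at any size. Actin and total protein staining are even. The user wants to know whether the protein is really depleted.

Read this as a successful knockdown. An empty GL2A7 lane is misleading when the sample has been digested with PNGase F, which can abolish this clone's recognition of mouse LAMP-2. That effect varies between laboratories, so test it beside an enzyme-free sample if you ever add a digest. These lysates went onto the gel with their glycans intact, and GL2A7 works well on such material. Measure the whole broad band in an unsaturated exposure, divide by the lane's total protein signal, and express the result relative to the scrambled control.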